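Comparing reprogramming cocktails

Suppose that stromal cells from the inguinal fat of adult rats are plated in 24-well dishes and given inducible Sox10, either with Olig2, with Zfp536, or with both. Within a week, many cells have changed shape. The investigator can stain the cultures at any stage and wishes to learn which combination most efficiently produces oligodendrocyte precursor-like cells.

Wait until about four and six weeks, since conversion first shows at three to four. Then rank by 100 × converted cells / intact nuclei, counting only small, branched cells positive for myelin-associated glycoprotein (MAG). This protein is missing from the starting population and arrives unusually early. O4, the customary choice, flatters incomplete cocktails because Sox10 alone induces it, along with proliferation. MBP, MOG, CNPase and O1 are detectable even without treatment. These observations come from one laboratory, so verify them in vector-only and Sox10-only wells.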